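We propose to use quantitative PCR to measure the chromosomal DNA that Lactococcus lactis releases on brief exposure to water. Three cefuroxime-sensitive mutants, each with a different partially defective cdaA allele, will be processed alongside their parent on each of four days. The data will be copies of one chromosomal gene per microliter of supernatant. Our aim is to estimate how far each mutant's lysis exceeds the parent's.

Only cultures grown in unsalted glucose-yeast extract broth will enter the primary analysis. Each liter will contain 13.3 g each of glucose and yeast extract, plus 10 mL of 0.1 M K2HPO4. Supporting these mutants with NaCl until harvest reduces their subsequent lysis despite washing. Because PCR counts only the DNA that escapes, it would understate their defects just as a gel would.

At an OD600 of about 0.5, we will harvest 1.5 mL and wash it in full-strength and then tenth-strength buffer (0.1 M K2HPO4, pH 6.5, 10 mM MgSO4), retaining the washes. Pellets will receive 100 µL of pure water and be spun within 1 minute of resuspension.

Supernatant copy numbers, read from a standard curve, will be divided by harvest OD600, log-transformed, and modeled by strain with day as a block. Parallel cultures containing 0.1 M NaCl will be shown separately as rescue controls and never pooled with the rest.

Each allele's reported effect will be its mutant-to-parent ratio after unsalted growth, with a confidence interval.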